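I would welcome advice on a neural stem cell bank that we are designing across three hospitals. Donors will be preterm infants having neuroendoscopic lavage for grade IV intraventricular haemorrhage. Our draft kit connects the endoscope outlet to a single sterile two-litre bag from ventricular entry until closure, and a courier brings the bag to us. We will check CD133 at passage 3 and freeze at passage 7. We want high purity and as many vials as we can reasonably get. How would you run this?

The detail that stands out is the single bag, because it mixes your best starting material with the lavage. Bloody cerebrospinal fluid taken before irrigation produces cultures around two thirds CD133-positive at passage 3, while lavage produces around a quarter. A mixture would probably fall short of the higher figure.

1. Add a labelled 50 mL syringe to every kit. Arrange with each surgeon that it receives the first fluid, before any irrigation solution enters, and that the bag is connected afterwards.

2. Establish each donor's main culture from the syringe only. You can pellet it at 370 × g for 10 minutes and plate on Matrigel or poly-L-ornithine/laminin.

3. Use DMEM/F12 supplemented with 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, heparin at 2 µg/mL, EGF and FGF at 20 ng/mL each, and LIF at 10 ng/mL. Give fresh medium at 24–48 hours.

4. Seed subsequent passages at 12,000 cells/cm², allowing about four days per doubling.

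5. Measure CD133 at passage 3 and before freezing, when the proportion should be similar. Expect no CD45, and SOX2 and nestin in most cells. Magnetic CD133 sorting is an option if your specification demands greater purity.

6. Since you want extra vials, assess the bag too, as it is not known which fraction provides more stem-like cells overall. For your first few donors, plate syringe and bag cells separately at equal densities of live nucleated cells. At passage 3, compare both the percentage and the total number of CD133-positive cells, scaling up to each whole fraction and correcting for cells discarded at splits.

7. If the bag contributes few, bank only the syringe cultures. If it contributes many, maintain it as a separate stock, try sorting if necessary, and release it once you have confirmed SOX2, nestin and differentiation.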